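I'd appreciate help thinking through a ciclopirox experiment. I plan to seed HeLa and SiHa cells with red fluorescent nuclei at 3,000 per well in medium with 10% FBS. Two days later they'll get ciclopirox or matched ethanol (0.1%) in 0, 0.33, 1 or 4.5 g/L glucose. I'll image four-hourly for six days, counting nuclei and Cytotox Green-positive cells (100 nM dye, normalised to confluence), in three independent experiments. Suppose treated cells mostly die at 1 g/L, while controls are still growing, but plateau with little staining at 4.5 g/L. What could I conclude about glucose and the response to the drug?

Ciclopirox chelates iron and impairs mitochondrial respiration, which should make cells more reliant on glycolysis and quicker to exhaust limited glucose. Ethanol is an implausible cause of the deaths, since 0.1% is normally well tolerated and your controls receive the same amount at each glucose level. Their continued growth at 1 g/L also shows that this medium alone isn't lethal. At 4.5 g/L, flat nuclear counts with little Cytotox staining indicate arrest, because division balanced by death would produce stained cells.

You could conclude that glucose availability determines the outcome in these lines: over six days, ciclopirox mainly kills when glucose is limited and mainly halts proliferation when it is plentiful.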